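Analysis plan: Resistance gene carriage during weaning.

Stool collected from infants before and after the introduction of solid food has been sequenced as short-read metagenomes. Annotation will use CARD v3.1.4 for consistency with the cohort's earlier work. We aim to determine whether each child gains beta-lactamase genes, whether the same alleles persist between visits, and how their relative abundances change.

Gene identities will be resolved before visits are compared. Best-hit labels alone could suggest gains or replacements when reads from one persistent gene merely fall under different names. For example, this release lists partial sequences identical to OXA-4 as OXA-33 and OXA-140.

We will first align all detected references within their families and assign each wholly contained entry to its full-length allele. Where several alleles contain it, all will remain candidates. Hits to that OXA pair will thus nominate OXA-4, regardless of how common OXA-1 is in clinical reports. A second search retaining ties will measure ambiguity.

Because reference identity cannot establish what a child carries, each stool will be assembled separately. An allele call will require a complete predicted gene that excludes the runner-up alleles, with even read coverage and agreement at distinguishing nucleotides. Supported minority variants will remain separate.

Abundance will be (gene reads / full gene length) / (16S reads / 16S length), with no read counted twice. Tables will show family, allele, and original labels. Unconfirmed calls will be compared between visits only at family level.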